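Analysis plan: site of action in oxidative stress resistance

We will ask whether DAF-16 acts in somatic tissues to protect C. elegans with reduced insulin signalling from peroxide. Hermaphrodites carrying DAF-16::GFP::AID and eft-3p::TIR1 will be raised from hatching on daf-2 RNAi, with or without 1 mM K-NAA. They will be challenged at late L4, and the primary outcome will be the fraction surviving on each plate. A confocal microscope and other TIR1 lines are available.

Survival will be assigned to a tissue only after germline DAF-16 has been measured. Under these conditions, eft-3p::TIR1 can remove the protein almost completely from germ cells as well as the soma. Because results differ between labs, we will check our own strain.

We will image late L4 siblings from treated and untreated plates, confirm somatic depletion, and subtract background measured in animals without the GFP tag. Tagged animals lacking TIR1 will provide the reference, since partial depletion can occur without auxin.

In parallel, we will assay sun-1p::TIR1 and intestinal ges-1p::TIR1 animals under the identical exposure, verifying germline loss in the former and germline sparing in the latter. These comparisons will show whether loss in the germ line or intestine is sufficient to reduce survival. They will not exclude effects on other somatic cells.

If eft-3p::TIR1 preserves the germline signal, we will interpret its phenotype as somatic and report that measurement. If the signal is reduced or too faint to judge, we will claim somatic action only if another driver or shorter exposure reduces survival while measurably sparing germ cells.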